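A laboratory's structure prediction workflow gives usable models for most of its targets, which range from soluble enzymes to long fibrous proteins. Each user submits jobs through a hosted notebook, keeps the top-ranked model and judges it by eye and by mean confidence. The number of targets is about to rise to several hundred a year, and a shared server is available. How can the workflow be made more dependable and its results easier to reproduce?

Move the work to a scripted, version-controlled pipeline on the shared server. Local ColabFold in a container with fixed software and weights, fed through a queue such as Slurm, is a good default. One GPU with 24 to 48 GB should handle most targets at this volume.

Generate alignments as a separate step and keep them, since changing databases are a major source of irreproducibility. The public MMseqs2 server can cope with this load, while local databases suit confidential sequences. Start with five models, three fixed seeds and up to 12 recycles, and archive every model with its scores, settings and templates.

Replace mean confidence with an automatic report showing per-residue pLDDT and alignment depth, predicted aligned error and agreement between models. An average can hide both a good domain in a disordered chain and an arbitrary domain arrangement. Add ipTM for complexes, and reserve manual review for flagged targets.

Give fibrous proteins their own route. Predict them in their native oligomeric state, such as trimers for collagen, and split very long chains into fragments overlapping by 100 to 200 residues. Shallow alignments or inconsistent models should trigger a deeper search and a second predictor. MMseqs2 can leave low-complexity repeats almost unaligned, so that all five models show coil for lack of information. Rerun those targets with a Jackhmmer alignment, repeats unmasked, check that depth rises, and treat any new fold as a hypothesis.

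Before switching, run 10 to 20 representative targets, including known structures and past failures. Have one person own the pipeline and repeat that test after every update.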